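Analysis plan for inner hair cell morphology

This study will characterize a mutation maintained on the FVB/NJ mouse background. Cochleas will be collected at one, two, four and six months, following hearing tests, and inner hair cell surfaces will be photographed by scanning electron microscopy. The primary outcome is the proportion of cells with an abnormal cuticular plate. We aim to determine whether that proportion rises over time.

Each age will have its own wild-type reference, matched for background, cochlear location and viewing angle. A single young standard could create false progression, since normal plates can become larger and knobbed by about four months despite good hearing. Our controls will test this observation, which rests on one colony.

We will set area and knob criteria from each reference and compare flagged cells divided by examined cells within each age. Uncertain bulges will undergo radial sectioning for transmission electron microscopy. Homogeneous, dense plates will count as normal, and fragmented or displaced plates as pathological.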